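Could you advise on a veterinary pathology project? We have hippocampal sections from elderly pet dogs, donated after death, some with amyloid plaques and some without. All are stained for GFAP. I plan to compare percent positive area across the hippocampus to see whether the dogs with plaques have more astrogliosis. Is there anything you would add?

Add clustered coverage. GFAP can rise around plaques and fall elsewhere, leaving affected animals below controls overall. Threshold uniformly, then size-filter that same mask to keep large clusters. Start at 1400 µm², a mouse value, and adjust it on pilot slides before comparing groups. Per dog, calculate 100 × summed stained area / summed region area, before and after filtering. Report both by subregion, since they can move oppositely. Mouse findings are mixed, and filtering probably adds little if your dogs' gliosis is diffuse, so check overlays and nearby cutoffs.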